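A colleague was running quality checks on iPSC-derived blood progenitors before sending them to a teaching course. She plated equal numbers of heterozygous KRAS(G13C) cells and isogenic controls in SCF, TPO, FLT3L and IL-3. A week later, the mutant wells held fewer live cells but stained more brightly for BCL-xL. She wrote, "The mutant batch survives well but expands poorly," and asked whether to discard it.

The IL-3 in her medium matters. With it, these mutants typically trail wild type, whereas in SCF plus FLT3L they divide more and die less. Her batch may be fine. "Survives well" is also unsupported, since BCL-xL staining describes only the survivors.

Before discarding anything, she should plate equal sorted inputs in SCF plus FLT3L with and without IL-3, alongside her cocktail. On day seven, she should compare bead-based mutant-to-control count ratios, EdU uptake and death, keeping dying cells in the analysis. Labs disagree about this reversal, so she needs to confirm it herself.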